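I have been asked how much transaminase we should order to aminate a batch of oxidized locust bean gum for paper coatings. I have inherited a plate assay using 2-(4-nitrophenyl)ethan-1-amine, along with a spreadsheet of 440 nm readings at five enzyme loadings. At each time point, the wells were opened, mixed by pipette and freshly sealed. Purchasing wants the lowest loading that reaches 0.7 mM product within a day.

These readings arise from a red solid, formed when spent donor reacts with remaining donor. Suspended, it is only semi-quantitative, so I cannot base an order on them.

I will repeat the loadings under clear adhesive film, shaking the plate face down so the solid forms a transparent deposit on the adhesive. For every reading I will turn it face up, keeping that film attached, since a fresh seal would lose the deposit. Fully reacted pyruvate standards, handled alike, will locate 0.7 mM. Polymer validation is sparse, so I will confirm the chosen loading by direct product analysis.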